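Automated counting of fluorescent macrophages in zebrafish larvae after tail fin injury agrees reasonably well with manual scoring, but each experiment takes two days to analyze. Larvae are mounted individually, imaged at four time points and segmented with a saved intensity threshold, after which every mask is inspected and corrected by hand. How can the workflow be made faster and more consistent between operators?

The biggest saving will come from reviewing only flagged masks, since correcting every one probably accounts for most of the time and operator variation. I would make these changes in order.

1. Test whether correction matters. Compare raw and corrected counts from two or three past experiments. If treatment effects agree and errors are similar across groups and time points, you can drop most editing immediately.
2. Build a reference set. Have two people independently count about 30 blinded images, including dim and crowded examples. Their disagreement sets a realistic target for the software.
3. Replace the saved threshold, which cannot follow brightness differences between larvae. In Fiji or CellProfiler, subtract background with a radius larger than a cell, smooth by about one pixel, and threshold relative to each image's background noise. Filter by size and use watershed cautiously, because it fragments branched macrophages.
4. Standardize the counting region. Have the operator mark the wound in brightfield and let the script extend a fixed distance, typically 100 to 200 µm.
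5. Batch process and flag exceptions, such as oversized objects, poor focus or implausible jumps in count. Review those plus a random 10%, blinded and following written rules. Contact sheets of outlines are quick to scan, and clicking missed cells is much faster than redrawing them.
6. Validate against the reference set, then freeze the settings for everyone.

If touching cells still cause frequent errors, train Cellpose on your corrected masks, keeping the test larvae separate. Ilastik is a good choice when pigment or autofluorescence is the main problem. Where cells are inseparable even by eye, report total macrophage area at the wound, or consider a nuclear reporter for future work.

To save bench time too, use an agarose mold in a glass-bottomed multiwell plate, with saved stage positions and fixed exposure. One larva per well preserves identity across all four time points, and consistent orientation makes segmentation easier.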